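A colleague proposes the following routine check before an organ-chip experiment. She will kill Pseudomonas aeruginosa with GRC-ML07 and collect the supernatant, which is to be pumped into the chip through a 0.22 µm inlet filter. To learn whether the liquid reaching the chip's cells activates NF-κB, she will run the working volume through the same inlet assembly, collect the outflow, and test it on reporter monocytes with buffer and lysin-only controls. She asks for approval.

Approve the plan and test the outflow as proposed. The detail that settles it is the inlet filter: the cells in the chip will encounter only liquid that has crossed that membrane, and this liquid is what she wants to characterize.

I would answer differently if she were asking how inflammatory the original supernatant is. Material from P. aeruginosa killed with this lysin at 1 mg/mL loses its NF-κB activity on 0.22 µm filtration, so that question requires an unfiltered sample whose sterility has been verified by plating. For her purpose, however, an unfiltered sample could register activity that never arrives at the chip. It makes no difference how the membrane holds that activity back.

Her use of the same assembly and working volume reproduces the real exposure, and her controls account for the buffer and enzyme. Given the usual sterility and viability checks, a baseline reading would be a valid finding about the delivered liquid. She should run the assay as written and report it as the activity of the filtered chip feed.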